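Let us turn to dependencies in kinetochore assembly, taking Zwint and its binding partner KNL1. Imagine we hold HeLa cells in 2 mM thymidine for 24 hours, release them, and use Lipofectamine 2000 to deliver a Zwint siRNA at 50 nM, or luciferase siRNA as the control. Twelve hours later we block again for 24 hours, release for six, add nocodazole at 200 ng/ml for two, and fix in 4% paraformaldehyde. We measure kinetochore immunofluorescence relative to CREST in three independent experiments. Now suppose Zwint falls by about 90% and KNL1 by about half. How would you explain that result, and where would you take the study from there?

Zwint binds the C-terminal region of KNL1, close to where KNL1 attaches to the Mis12 complex. Losing Zwint could therefore weaken that attachment or destabilise KNL1 itself, while direct Mis12 binding retains a substantial pool.

One alternative is that the two populations differ in mitotic state. To explain a halving, the difference would have to be large, yet both receive the same synchronisation, and nocodazole leaves their kinetochores unattached. KNL1 is also a fairly stable structural component during mitosis, so this is unlikely when prometaphase cells are compared. Another possibility is an off-target effect of the single siRNA. It would need to suppress KNL1 or an upstream assembly factor substantially, which is less economical than an effect through a direct binding partner and is readily tested by rescue.

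The likeliest explanation is that Zwint is needed for full KNL1 accumulation at kinetochores. The remaining half probably reflects Mis12-dependent recruitment, although a contribution from residual Zwint cannot be excluded. The next step is to restore KNL1 with siRNA-resistant Zwint and to blot for total KNL1 in matched mitotic cells. Unchanged total protein would favour a recruitment or retention defect, whereas a decrease would suggest stabilisation by Zwint. Staining for Dsn1 and Hec1 would show whether the defect is specific to KNL1, and reciprocal KNL1 depletion would test interdependence, with Zwint expected to fall sharply. Measuring Bub1, BubR1, ZW10 and the duration of nocodazole arrest would then establish the functional consequences.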